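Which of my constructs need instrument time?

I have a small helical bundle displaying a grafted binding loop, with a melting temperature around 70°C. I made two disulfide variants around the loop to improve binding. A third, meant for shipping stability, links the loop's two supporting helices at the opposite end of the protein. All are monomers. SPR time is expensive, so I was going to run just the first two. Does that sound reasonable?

Run all three, with the parent alongside. Your shipping variant could be the tightest binder.

Melting near 70°C shows that the bundle is folded, but its helices may still hold the loop at the wrong spacing. Since helices are stiff, linking their opposite ends could correct that. The gain can exceed an order of magnitude and beat crosslinks at the loop, though how often this happens is unknown.

Scout each protein from 5 nM to 50 µM, follow with twofold dilutions around its own KD, and compare affinities and off-rates.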